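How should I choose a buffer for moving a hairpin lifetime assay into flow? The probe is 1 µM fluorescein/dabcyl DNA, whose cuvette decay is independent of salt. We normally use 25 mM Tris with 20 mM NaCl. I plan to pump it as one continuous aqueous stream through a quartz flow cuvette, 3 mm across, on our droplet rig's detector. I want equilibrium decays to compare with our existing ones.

Best answer. When an assay changes format, ask whether the sample meets a new kind of boundary, since that can make it sensitive to conditions it used to ignore. This happens to such hairpins in perfluorodecalin/perfluorooctanol droplets. Low salt distorts their decays, probably through the water–oil interface, which is why droplet work starts at 150 mM NaCl.

Your setup shares only the detector with those experiments. There is no oil and there are no droplets. You will be looking at bulk solution behind quartz, just as in an ordinary cuvette, where you know that salt makes no difference.

Use your normal 20 mM NaCl buffer. Fill the cell without bubbles, record the instrument response, and fit the decays as you usually do.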